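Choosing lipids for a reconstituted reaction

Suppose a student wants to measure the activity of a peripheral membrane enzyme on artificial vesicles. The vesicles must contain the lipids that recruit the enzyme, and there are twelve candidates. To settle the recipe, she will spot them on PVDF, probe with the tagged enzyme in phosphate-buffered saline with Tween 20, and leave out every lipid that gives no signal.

Blocking such a membrane before adding enzyme can make real spots faint or absent, so the recipe could omit an essential lipid. One slightly longer, combined incubation gives clearer, more repeatable spots, with the extra time possibly contributing. Place the dried membrane directly in fresh buffer containing both 3% BSA and 1–5 µg/mL enzyme, rock for 1.5 hours at room temperature, and then wash and detect with antibodies. Never exclude a lipid on a pre-blocked blank alone. Shortlist from the combined incubation, and confirm the hits by liposome sedimentation before fixing the recipe.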